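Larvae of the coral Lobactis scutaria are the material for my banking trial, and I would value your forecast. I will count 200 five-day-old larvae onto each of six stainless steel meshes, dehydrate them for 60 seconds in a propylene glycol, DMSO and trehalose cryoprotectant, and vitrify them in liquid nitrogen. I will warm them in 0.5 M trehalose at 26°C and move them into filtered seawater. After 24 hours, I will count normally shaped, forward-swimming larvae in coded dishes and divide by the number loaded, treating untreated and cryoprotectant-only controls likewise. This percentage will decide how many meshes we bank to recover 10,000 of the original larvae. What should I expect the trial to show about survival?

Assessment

Ice formation during warming is the first thing we would worry about. These larvae are only around 100 to 200 micrometers across, so heat crosses them in roughly a tenth of a second or less, and a well-drained steel mesh adds little insulation. Together with dehydration, that gives ordinary liquid warming a good chance of outrunning ice growth. Cryoprotectant injury also seems manageable, since exposure lasts only a minute, trehalose cushions rehydration, and the cryoprotectant-only control will reveal any cost.

Sampling error is modest too. With 1,200 larvae, the binomial standard error is at most about 1.5 percentage points, and six meshes will show the additional variation from handling. Larvae lost in transfer properly count against recovery, because we divide by the number loaded.

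That division does assume that each swimmer represents a different original larva. Coral larvae are soft, ciliated and highly regenerative. Shrinking, vitrifying and swelling against a mesh could tear them, and pieces can seal, round up and swim within a day. They could then pass as small but normally shaped larvae, even in coded dishes. If 100 of 200 survived and 40 of those split in two, we would count 140 and report 70% instead of 50%. We would bank 72 meshes when we needed 100. Neither control undergoes vitrification and warming, so neither would correct this. Fragmentation is a plausible risk, although I am unsure of its frequency.

My forecast, held with moderate confidence, is substantial survival, quite possibly above half, but with a swimmer count that may overstate it and could even exceed the number loaded. Before sizing the bank, we should photograph each mesh's contents immediately after warming to record intact larvae and fragments, then place a random sample of the intact larvae in individual wells, counting each well at most once after 24 hours. The fraction recovered intact, multiplied by the fraction of wells with a normal swimmer, gives a conservative basis for banking 10,000.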